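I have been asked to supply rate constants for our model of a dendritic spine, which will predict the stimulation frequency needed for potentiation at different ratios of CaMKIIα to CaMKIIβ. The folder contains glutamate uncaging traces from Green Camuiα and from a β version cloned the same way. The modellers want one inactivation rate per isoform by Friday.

Fitting exponentials now could build a tagging defect into every predicted threshold. Tags that α tolerates appear to disrupt β assembly in lysate, and subunits without neighbours to phosphorylate them should switch off early. The neuronal effect is only inferred, so I need to check. I will run both sensors on fluorescence-detection size-exclusion chromatography against singly tagged references, looking for late peaks and excluding cleavage by gel. If β assembles poorly, we change linkers, then size and image again. Meanwhile, I will label the rates as sensor properties that may reflect assembly.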